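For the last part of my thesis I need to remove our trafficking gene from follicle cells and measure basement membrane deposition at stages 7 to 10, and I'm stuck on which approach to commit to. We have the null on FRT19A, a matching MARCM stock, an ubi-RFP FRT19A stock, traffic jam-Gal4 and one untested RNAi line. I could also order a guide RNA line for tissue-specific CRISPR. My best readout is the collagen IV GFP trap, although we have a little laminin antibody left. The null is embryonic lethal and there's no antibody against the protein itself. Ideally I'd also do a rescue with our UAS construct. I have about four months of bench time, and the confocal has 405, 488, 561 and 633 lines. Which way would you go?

I'd use the null with ubi-RFP FRT19A and the collagen IV GFP trap. Mutant cells lose RFP, leaving green free for collagen, with controls in the same chamber. MARCM's usual GFP marker would obscure your readout, and with actin-Gal4 it may also leak in non-mutant cells from stage 6 onward.

Check that the RFP stock carries hsFLP, and allow about a month to bring in the trap. Heat-shock young females for an hour at 37 °C on two consecutive days, then dissect four to six days later, yeasting for the last two. Damaged cells can lose RFP and mimic clones, so separate ovarioles gently with needles, pipette only after fixation with 1000 µl tips, and look for twin spots. Image DAPI, GFP, RFP and far-red phalloidin. Measure basal and intracellular collagen by stage, aiming for 10 to 15 chambers per stage across three dissections.

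Favour large clones and measure their centres. Follicle cells migrate along the basement membrane until about stage 8, so the matrix beneath a clone isn't all its own, and intracellular or apical accumulation may be clearer.

- For rescue, start building traffic jam-Gal4 and your UAS construct into the same background now, provided the construct isn't fluorescent in a needed channel. Both the driver and trap are on chromosome 2, so introduce them from opposite parents. MARCM with your remaining laminin antibody is the fallback, provided flies lacking FLP show no leak at stages 7 to 10.
- Test the RNAi with traffic jam-Gal4 in parallel. It is better for total deposition, provided it reproduces the null's cellular phenotype.
- Skip CRISPR unless both approaches fail, since validating it would eat your time.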